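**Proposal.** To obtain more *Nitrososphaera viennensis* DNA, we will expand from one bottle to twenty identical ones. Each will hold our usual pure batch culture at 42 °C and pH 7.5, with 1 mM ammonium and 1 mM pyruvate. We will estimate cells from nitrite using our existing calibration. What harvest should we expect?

**Review.** Asking a culture system for more product can exhaust a minor ingredient and leave output below prediction. That requires demand to outgrow supply, however. In this species it happens when ammonium is raised alone: pyruvate, which is spent removing peroxide, probably runs out, and cells can level off while nitrite climbs.

Here demand per bottle is unchanged, and every added bottle brings its own pyruvate. The working requirement is one mole per two of ammonium, and you have twice that. Expect twenty times your usual harvest, at roughly 3–3.5 × 10⁷ cells per mL once the ammonium is oxidized. Keep the recipe and use the nitrite calibration as proposed.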